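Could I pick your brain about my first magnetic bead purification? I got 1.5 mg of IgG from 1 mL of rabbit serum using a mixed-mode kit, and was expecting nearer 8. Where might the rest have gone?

My best bet is that it's still in the unbound supernatant because there were too few beads. Rabbit serum holds roughly 5 to 15 mg of IgG per mL, which can easily overload a small bead prep. Compare the kit's capacity with the amount you used, checking whether it refers to slurry or settled beads. If it's near 1.5 mg, use more beads or repeat the binding with your saved supernatant.

Next comes poor binding, since mixed-mode beads are sensitive to pH and salt. Dilute the serum in the kit's binding buffer as directed, resuspend the beads fully before pipetting, and keep them mixing throughout.

Otherwise, the IgG may still be on the beads, so try two more five-minute elutions with fresh buffer, neutralising promptly if it's acidic. If the ligand is MEP (4-mercaptoethylpyridine), weak buffer can leave most IgG bound in a thick slurry. Before lowering the pH further, try 0.5 M acetate, pH 4, with beads at 20 mg/mL or less. This doesn't always help and can release more albumin, so check yield and purity against the kit buffer on an aliquot.

To tell these causes apart, run equivalent proportions of serum, supernatant, washes, eluate and boiled beads on a non-reducing gel, where IgG runs near 150 kDa, well clear of albumin. If you discarded the fractions, repeat with 100 µL of serum and the same amount of beads, keeping everything. Recovering around 0.8 mg points to overloading. If recovery stays poor, protein A binds rabbit IgG very well.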